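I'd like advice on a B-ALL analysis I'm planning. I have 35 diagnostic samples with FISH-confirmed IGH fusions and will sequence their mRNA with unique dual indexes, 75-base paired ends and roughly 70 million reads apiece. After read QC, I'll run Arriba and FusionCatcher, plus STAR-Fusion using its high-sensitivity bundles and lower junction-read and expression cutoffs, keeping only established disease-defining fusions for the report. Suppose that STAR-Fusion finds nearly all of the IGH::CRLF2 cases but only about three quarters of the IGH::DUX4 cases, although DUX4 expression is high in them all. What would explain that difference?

I start from what STAR-Fusion was built for: chimeric transcripts joining two annotated, uniquely mappable genes, usually at splice sites. Both of these rearrangements instead put an oncogene under IGH enhancer control, so high expression needn't mean abundant junction reads. That weakness is shared, though, so I need something that separates the partners.

Mappability does. CRLF2 is effectively single-copy once the Y pseudoautosomal region is masked, so it provides a unique anchor. DUX4 lies in the D4Z4 arrays, with many near-identical copies on 4q and 10q and relatives elsewhere. A 75-base read split across a junction leaves a short, GC-rich DUX4 segment that fits many places, joined to the already repetitive IGH locus, sometimes through untemplated bases. Such reads can be discarded, scattered among paralogues or removed by homology filters. Lower count and expression cutoffs cannot rescue evidence lost that way.

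Could the relaxed settings themselves be misleading me? They will add spurious candidates, but these would have to match established disease-defining pairs to reach the report. That should be rare, particularly with unique dual indexes suppressing index hopping and two other callers for comparison. Lower cutoffs also retain well-supported non-IGH fusions, so I see no reason for them to create this gap.

My reading is that the missing quarter are false negatives caused mainly by DUX4's repetitive sequence, compounded by variable insertion junctions. Expression stays obvious because reads from anywhere in the transcript contribute, whereas a fusion call needs the few junction-crossing fragments to be placed convincingly. I would check the missed cases in Arriba, including its discarded calls, and FusionCatcher, then look for IGH reads whose mates or clipped ends match any DUX4 copy. High DUX4 expression with the characteristic subtype profile supports DUX4-rearranged disease even without a STAR-Fusion call.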